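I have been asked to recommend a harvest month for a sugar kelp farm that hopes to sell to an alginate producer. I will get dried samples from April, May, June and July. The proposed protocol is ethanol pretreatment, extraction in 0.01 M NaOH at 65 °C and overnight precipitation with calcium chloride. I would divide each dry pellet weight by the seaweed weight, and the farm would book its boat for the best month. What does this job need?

My ranking needs to follow alginate, and these weights likely flatter it by an amount I can't specify. This extraction gives pellets with more fucose than mannuronic acid, which measures only around one part in twenty at best. Some alginate also stays in the liquid until ethanol is added. I can't assume the heaviest pellet marks the richest month.

I'll precipitate each month's extract in triplicate and wash half of every pellet. Washed and unwashed halves get dry mass and ash measurements, and both halves and the supernatants get assays for fucose, mannuronic acid and guluronic acid. A known alginate goes through the same hydrolysis to give me recovery.

Should the washed material be almost entirely calcium alginate, with little left dissolved, I can rank by its weight. Otherwise my first attempt will be to collect the ethanol precipitate too and add the two yields, each calculated as 100 × precipitate dry mass × recovery-corrected fraction of both uronic acids × 0.907 ÷ dry seaweed mass.

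I'll ask the farm to hold the booking until that check is done.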